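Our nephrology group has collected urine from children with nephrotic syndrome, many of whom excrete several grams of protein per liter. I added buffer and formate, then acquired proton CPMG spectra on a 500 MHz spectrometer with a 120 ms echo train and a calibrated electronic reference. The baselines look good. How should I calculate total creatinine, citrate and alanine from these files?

Protein-rich urine behaves like plasma: binding removes CPMG signal, so integration alone can underestimate totals. Under fast exchange, peak broadening tracks the loss. The factor of about 1 + 0.567 × broadening in Hz applies to 600 MHz and 80 ms, so you need your own calibration.

Using your settings, titrate albumin from 0 to 18 g/L into about 6 mM TSP containing formate. At each point, calculate broadening as TSP's increase in full half-height width minus formate's increase, which removes shimming differences. Regress the ratio of protein-free to observed TSP area against that broadening.

Next, record protein-free metabolite standards with formate, matching buffer, temperature and apodization. In each urine spectrum, fit one resolved line per metabolite. Subtract its standard width and formate's sample-minus-standard difference. Multiply the electronically referenced, dilution-adjusted concentration by (your slope × this broadening + your intercept), without a separate T₂ correction.

Check these estimates against a few methanol-extracted aliquots, especially for citrate, which metal ions can also broaden. Vanished peaks and slowly exchanging compounds cannot be recovered.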